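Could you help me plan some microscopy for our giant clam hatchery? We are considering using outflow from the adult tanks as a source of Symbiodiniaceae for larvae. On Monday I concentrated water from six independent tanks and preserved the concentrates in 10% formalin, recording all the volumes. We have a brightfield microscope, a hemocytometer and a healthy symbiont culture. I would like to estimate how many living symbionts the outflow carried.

Stain your preserved concentrates with trypan blue and score the symbionts by color. Symbiodiniaceae that were living when placed in 10% formalin are reported to keep this dye out during brief staining, whereas those that had died take it up. Counting every whole-looking cell as living would probably overstate your supply.

1. Start with controls, because this behavior has had little validation. Heat-kill part of your culture, then fix killed cells, healthy cells and a known mixture. Match the samples' storage time and handling. You should see blue cells, brown cells and the proportion you mixed, respectively. Adjust staining and homogenization if needed, and resort to reporting intactness only if the controls will not separate.
2. Homogenize each concentrate for about five seconds in a fume hood. Pour it through 120 µm and then 20 µm nylon mesh, saving what passes through.
3. Add 40 µL of 0.4% trypan blue to 60 µL of filtrate, giving 0.16%, and wait five minutes every time.
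4. Make eight hemocytometer counts with the 20× objective. Look for round cells about 6–12 µm across with visible organelles and a prominent pyrenoid or accumulation body, confirming them at higher power.
5. Tally golden-brown cells as alive at fixation and blue ones as dead. The live fraction is brown/(brown + blue).
6. Multiply the chamber concentration of brown cells by 5/3 for the stain and by your fixative dilution, then divide by the factor by which you concentrated the water.
7. Treat tanks as replicates. A tank with no cells contributes a zero density but has no live fraction.

Do this soon, since the distinction may not survive long storage. Excluding dye does not show that a cell can divide or colonize a larva, so you will need unfixed outflow to test those abilities.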